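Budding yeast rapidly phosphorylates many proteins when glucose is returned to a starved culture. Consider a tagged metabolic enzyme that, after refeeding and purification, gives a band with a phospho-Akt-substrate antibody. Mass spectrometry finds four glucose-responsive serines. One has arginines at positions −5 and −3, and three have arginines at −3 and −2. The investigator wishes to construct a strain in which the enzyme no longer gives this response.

Plan on replacing several serines. Antibodies raised against the Akt motif accept some partial matches, including PKA-type sites without the distant arginine. All four positions are thus possible sources of signal, and a strain altered only at the perfect match should be expected to retain the band, perhaps at lower intensity.

Begin by noting any parts of the enzyme that mapping missed. Construct the four single mutants, then accumulate substitutions up to the quadruple. Sample each strain and wild type before and after refeeding, and express phospho-signal relative to total recovered enzyme. Calculate the retained fraction as (refed mutant − starved mutant) / (refed wild type − starved wild type). Continue until induction is indistinguishable from background, and assay enzyme activity to confirm that the protein still works.

This identifies a responsible set. Individual restorations reveal which members are detected, while site-specific antibodies validated against the mutants confirm endogenous phosphorylation. Kinase assignment requires separate genetic or inhibitor tests.

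Direct mutant evidence for this antibody behaviour is sparse, so the number of substitutions needed must be determined for each protein.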